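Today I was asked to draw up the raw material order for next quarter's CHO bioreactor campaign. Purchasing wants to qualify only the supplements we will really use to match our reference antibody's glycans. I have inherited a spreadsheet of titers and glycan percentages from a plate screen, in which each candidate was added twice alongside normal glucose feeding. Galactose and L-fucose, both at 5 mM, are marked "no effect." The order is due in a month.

I can't exclude either sugar yet. Precursors can seem inert as boluses over full glucose and still work as a large share of the feed. Before ordering, I'll rerun them, splitting each feed's glucose mass S into f × S of test sugar and (1 − f) × S of glucose. I'll use twofold steps up to 83% galactose and 67% fucose, with glucose-only controls, watching titer and residual glucose. Outside experience is mixed, and ratio remains confounded with dose and timing, so I'll also check identical additions without cutting glucose.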